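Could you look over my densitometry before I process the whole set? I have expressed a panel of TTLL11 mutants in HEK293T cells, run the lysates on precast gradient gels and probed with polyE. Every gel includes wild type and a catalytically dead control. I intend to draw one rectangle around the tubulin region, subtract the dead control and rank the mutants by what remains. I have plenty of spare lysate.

First, separate α- and β-tubulin and identify each with its own antibody on the polyE membrane. Your rectangle would also enclose an unidentified TTLL11 substrate lying between them. Mutants that bind microtubules poorly still glutamylate it, so they would rank too high. The dead enzyme does not generate this signal, so subtracting that lane leaves the error intact.

Rerun your spare lysate, within the linear range, on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS. Add empty-vector and I594W samples. Replace the rectangle with three boxes, and run longer or load less if the bands touch.

Rank on β polyE divided by total tubulin. Subtract the empty-vector value from every sample, then divide by corrected wild type, checking that enzyme levels are similar. List the middle band separately.

That band is known only from qualitative overexpression blots, so use the binding-defective I594W as your check. It should keep the middle signal and lose most of β. If it resembles wild type, revisit your boxes.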